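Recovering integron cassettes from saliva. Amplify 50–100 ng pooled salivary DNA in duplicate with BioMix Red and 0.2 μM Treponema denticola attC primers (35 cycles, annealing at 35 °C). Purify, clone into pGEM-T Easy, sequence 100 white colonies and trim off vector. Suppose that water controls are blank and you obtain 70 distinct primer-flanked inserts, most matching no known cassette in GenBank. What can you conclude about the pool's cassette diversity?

At face value, 70 distinct inserts from 100 clones suggests a large, mostly undescribed cassette pool that is far from fully sampled. That is biologically plausible, since oral treponemes carry integrons and cassette genes often lack database matches.

The reading depends, however, on the primers having bound attC sites. Annealing at 35 °C is about as permissive as the conditions used deliberately for random amplification, where a short match at the 3′ end can be enough to prime. Salivary DNA contains abundant human sequence and hundreds of bacterial genomes, with treponemes usually a small minority, so imperfect sites vastly outnumber real targets. Once a misprimed product forms, it carries perfect primer sites and amplifies efficiently through the remaining cycles.

None of the observations excludes this. Blank water controls argue against reagent contamination, but contain no template to misprime on. Primer sequences flank true and spurious products alike. Many different inserts matching no known cassette is also exactly what random amplification would give.

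The existing sequences can help separate the two. Search them against human and whole bacterial genomes, and discard human fragments and ordinary chromosomal loci. In the remainder, look for cassette features that the primers did not supply: the expected remaining portions of attC, appropriately placed core and inverse core motifs (GTTRRRY and RYYYAAC) where these lie internal to the primers, and usually an open reading frame fitting between them. The short motifs alone can occur by chance. Confirm representative candidates by linking them to a neighbouring cassette or a complete, foldable attC site using stringent PCR.

As it stands, the result is 70 distinct amplicons, of which an unknown fraction are cassettes. Many may prove real, but estimate diversity and novelty only from those that pass these checks.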